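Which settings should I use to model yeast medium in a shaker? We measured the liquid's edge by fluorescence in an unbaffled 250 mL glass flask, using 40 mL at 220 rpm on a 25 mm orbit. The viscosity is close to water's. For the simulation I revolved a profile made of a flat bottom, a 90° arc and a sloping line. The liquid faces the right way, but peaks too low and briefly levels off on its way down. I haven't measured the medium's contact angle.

The usual first move is to lower the contact angle or surface tension, then refine the mesh to catch the wall film. Expect little from any of these with a watery medium on glass.

Look instead at the height where your curve levels off. If it is near the top of the arc, suspect your profile. A 90° arc ends vertically, so the sloping line leaves it at a kink. This displaces the wall by less than a millimetre, yet it can pull crest and tail down by up to around 15 mm and produce just such a shoulder. A volume estimate misses this, probably because the damage comes from flow crossing the corner.

To repair it, measure the largest inside radius R, corner radius r and wall angle α from vertical. Lengthen the arc to 90° + α and begin the line at height r(1 + sin α) and radius R − r(1 − cos α). Remesh and rerun with the fluid properties unchanged.

Most of the gap should close, leaving the crest within about 3 mm. How much the kink costs at your speed is not well established, but that rerun will tell you. Allow more slack at the tail's far end, where it fades into film.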